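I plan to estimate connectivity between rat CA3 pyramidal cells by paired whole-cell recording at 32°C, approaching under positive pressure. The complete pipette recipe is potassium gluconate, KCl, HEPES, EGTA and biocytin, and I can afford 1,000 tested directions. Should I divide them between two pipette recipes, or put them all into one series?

Your pipettes will wet the circuit before they measure it, and anything applied to living tissue may alter what it reports. The live-cell stain SiR-actin, for instance, can deform the cells whose shape it reveals, probably by stabilising their filaments.

Such interference needs an active ingredient. In rat CA3, ordinary whole-cell recording can mask connections, possibly because ATP and GTP spill during the approach. Clean recordings then give 1% or less, against 4–5% with nucleotide-free pipettes or voltage imaging, and sparse wiring or severed axons get the blame.

Your recipe contains neither nucleotide, so there is nothing for a comparison to remove. Run the single series. Apply your normal recording-quality criteria, divide connections by tested directions, allow for clustering by animal, and report the rate together with the recipe.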